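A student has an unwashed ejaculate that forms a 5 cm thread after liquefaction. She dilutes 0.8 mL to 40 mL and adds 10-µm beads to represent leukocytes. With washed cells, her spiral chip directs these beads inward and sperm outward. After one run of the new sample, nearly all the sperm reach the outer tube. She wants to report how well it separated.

**Does her sperm recovery demonstrate separation?**

No. Despite dilution, viscous semen can shift most beads outward while sperm focus normally. She must count the beads.

**What should she do next?**

She should recirculate the outer output at unchanged flow, discarding the inner, for about four passes, counting each time and checking that beads return inward.

**Can first-pass carryover predict final purity?**

No. The first one or two passes mainly condition the fluid, possibly by clearing gel-like material, and later passes purify. She must multiply each pass's separately measured retention fraction.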